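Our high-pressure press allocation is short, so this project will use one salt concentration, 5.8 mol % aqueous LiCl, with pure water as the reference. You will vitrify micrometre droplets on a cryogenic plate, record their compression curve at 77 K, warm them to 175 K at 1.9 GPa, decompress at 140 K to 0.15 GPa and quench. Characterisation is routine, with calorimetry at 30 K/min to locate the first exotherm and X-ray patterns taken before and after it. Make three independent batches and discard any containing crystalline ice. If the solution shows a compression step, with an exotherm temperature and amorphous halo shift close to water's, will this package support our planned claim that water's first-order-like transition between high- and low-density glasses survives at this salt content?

At 5.8 mol % there are about sixteen water molecules per LiCl. Lithium coordinates roughly four and chloride about six, so even with shared shells, around half the water touches an ion. That leaves little room for the open tetrahedral network of the low-density glass. The transition could plausibly have disappeared here, so the measurements must be able to reveal its absence.

Crystallisation could supply a misleading exotherm, but icy batches are discarded and the later X-ray pattern would expose new Bragg peaks. Preparation variability does not trouble me much either, given three independent batches and a water reference.

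The harder question is what a glass with no transition would do. At 77 K it could yield and compact over a limited pressure range, giving a rounded step. Annealing under pressure and quenching would trap a dense structure. On reheating, that structure would relax, release heat and expand, moving its halo to lower angle. Both relaxation and a true transformation begin when water molecules become mobile, so their exotherm temperatures could be similar. All three proposed observations could therefore arise from continuous densification and recovery, although findings from different labs conflict on whether salty glasses like this one actually behave that way.

What separates the two is the route between the endpoints. In a first-order-like change, a low-density halo grows while the high-density halo fades, and both coexist partway through. In continuous relaxation, one halo drifts through intermediate positions. Patterns taken only before and after the exotherm miss this distinction, however reproducible they are. Fortunately, following the route uses recovered material and needs no extra press time.

I am confident that the package as planned would not establish the claim, and I see a serious risk of mistaking relaxation for a transition. Keep the preparation, but record X-ray patterns at closely spaced temperatures through the transformation, treating pure water identically. Claim survival only if the solution shows two coexisting components exchanging intensity. If one halo slides smoothly while water shows coexistence, report continuous relaxation at this concentration.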